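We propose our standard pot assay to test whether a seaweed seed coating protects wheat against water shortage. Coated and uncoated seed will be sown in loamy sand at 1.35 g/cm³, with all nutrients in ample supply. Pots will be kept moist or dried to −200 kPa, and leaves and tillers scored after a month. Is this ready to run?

A hidden fertiliser effect is the familiar objection to such products, but ample nutrients make it unlikely. My query is that the challenge bundles two stresses. A protectant that relieves either will pass, and be credited with relieving whichever the testers had in mind. Dried soil is both less moist and more resistant to roots, so a coating that merely eased the response to resistance could be sold as protection against thirst.

At this modest density, loamy sand can still rise from about 0.3 to 1 MPa as it dries to your target. Wheat given all the water it needs is already stunted in leaf and tiller at 0.75 MPa. The assay may largely score impedance tolerance, whether it compares cultivars or coatings.

Before running it, add both seed lots in sand columns standing in nutrient solution, under either 17 kg on a 14 cm disc or a foam dummy. Confirm roughly 0.75 and 0.2 MPa by penetrometer. If the coating gives similar proportional protection there, withhold the claim about water shortage.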